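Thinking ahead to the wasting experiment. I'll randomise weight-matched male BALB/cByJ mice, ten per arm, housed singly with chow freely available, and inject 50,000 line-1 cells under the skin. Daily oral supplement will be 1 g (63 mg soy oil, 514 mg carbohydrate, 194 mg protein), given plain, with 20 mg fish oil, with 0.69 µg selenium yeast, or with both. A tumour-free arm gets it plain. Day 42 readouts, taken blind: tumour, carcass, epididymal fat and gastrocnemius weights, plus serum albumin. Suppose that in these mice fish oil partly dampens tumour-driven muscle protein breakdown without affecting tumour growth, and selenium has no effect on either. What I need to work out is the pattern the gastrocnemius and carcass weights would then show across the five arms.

I'd start with the tumour, which should grow similarly in all four inoculated arms, so any differences among them should reflect the host's response. Less protein breakdown with fish oil should preserve muscle, and since muscle makes up much of the carcass, that should follow too, provided the tumour is removed before weighing.

Could food intake produce or hide that pattern? The fish oil adds about 0.18 kcal to a supplement of roughly 3.4 kcal, against a total daily intake of roughly 10–15 kcal. That is only 1–2%, and mice with free access to chow can compensate for it. The selenium yeast adds essentially no energy. An aversion to fish oil would have to cause a sustained fall in intake to cancel the sparing, which seems unlikely with 2% oil in a carbohydrate-rich supplement and chow available. Better appetite would push in the same direction as the assumed effect. Single housing makes it easy to weigh leftovers, but I see no reason to expect intake to change the ranking.

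So I expect the tumour-free mice to have the heaviest gastrocnemius and carcass weights. The fish oil and fish oil plus selenium arms should be intermediate and about equal, while the plain and selenium-only tumour arms should be lowest and about equal. That is a partial rescue by fish oil, with no selenium effect or interaction. I'd expect it to be proportionally clearer in gastrocnemius, because carcass weight also includes bone, fat and water.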